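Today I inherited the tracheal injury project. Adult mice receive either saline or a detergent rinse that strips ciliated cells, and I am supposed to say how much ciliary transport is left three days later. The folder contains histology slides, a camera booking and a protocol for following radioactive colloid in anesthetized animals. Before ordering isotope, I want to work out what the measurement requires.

What could move tracer across a stripped trachea? Every breath out could. I should expect something like half of normal clearance even with the ciliated cells removed, and about four fifths if cilia were present but motionless. I could easily mistake that for surviving function.

Treating it as background is tempting, but wrong. Airflow does most of the work in a disabled airway and adds little in a saline control, so there is no common amount to deduct. Matching anesthetics does not solve it either, since slower breathing mainly affects the injured group.

So breathing has to end before the droplet goes in. Healthy cilia carry on after death, and an airway without them should then clear virtually nothing. My bench list is as follows.

1. Give a lethal ketamine/xylazine dose and establish death. Leave the airways in place and start immediately, matching the interval across mice.
2. Maintain 37°C and a horizontal position the whole time.
3. Set radioactive alignment markers beneath the skin. Slowly dispense about 150 nL (about 10 µCi) of technetium-99m sulfur colloid close to where the trachea divides.
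4. Get imaging under way within about 30 seconds, frame out the stomach, and run for 15 minutes.
5. Convert to percent cleared using 100 × (1 − remaining counts/initial counts). Fit the steep opening stretch, probably five minutes, letting the saline curves decide.
6. Divide the injured slope by the saline slope, both postmortem, and multiply by 100.

Reports from different labs conflict, so I want a trial run first. Euthanized saline mice should manage nearly their live rate, around 8–11% a minute depending on site. Anything far lower sends me looking for chilling, lost time or a cannula scrape. A euthanized mouse with known immotile cilia should give a flat trace.

Even then, I cannot read a partial value as the fraction of cells surviving, or apply it to small airways.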